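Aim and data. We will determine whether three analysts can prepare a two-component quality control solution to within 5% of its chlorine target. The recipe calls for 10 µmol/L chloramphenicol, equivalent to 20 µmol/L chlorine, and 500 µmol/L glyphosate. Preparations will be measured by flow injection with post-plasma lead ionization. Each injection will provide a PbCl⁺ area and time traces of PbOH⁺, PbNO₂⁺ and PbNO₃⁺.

Suppression will be estimated from added chlorine. Each preparation and a portion of clean solvent will be injected with and without a 20 µmol/L chlorine spike. The response will be the spiked area minus the unspiked area, which prevents existing chlorine from masking a loss. The matrix response will then be divided by the solvent response.

Reagent ion dips will serve only as warnings. At this composition, apex depletion is close to one third and PbCl⁺ area loss is close to one tenth. Scaling would make a correct preparation appear about 30% too strong.

The cause of that mismatch is unresolved. PbH₂PO₄⁺ may still ionize HCl, or the gap may reflect chlorine impurity and the comparison of an apex with an area. Spiking is usable either way, and we accept its extra injections without claiming proven superiority in accuracy.

If the response ratio lies outside 0.98 to 1.02, our chosen tolerance, we will use standards matched in glyphosate. Otherwise, solvent standards will apply. After subtraction of a glyphosate-only blank, preparations between 19 and 21 µmol/L chlorine will pass.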